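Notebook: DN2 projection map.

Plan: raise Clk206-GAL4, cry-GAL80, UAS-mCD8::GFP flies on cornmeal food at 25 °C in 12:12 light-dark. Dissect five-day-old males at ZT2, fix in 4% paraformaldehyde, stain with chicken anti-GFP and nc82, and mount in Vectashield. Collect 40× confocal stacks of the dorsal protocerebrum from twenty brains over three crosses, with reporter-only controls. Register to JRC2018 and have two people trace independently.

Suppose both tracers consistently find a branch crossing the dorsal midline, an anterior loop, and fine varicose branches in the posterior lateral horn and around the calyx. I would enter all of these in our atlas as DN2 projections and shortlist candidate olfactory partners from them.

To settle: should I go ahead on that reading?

A green fibre tells us that some cell has active GAL4 and too little GAL80 to silence it. To call that fibre a DN2 projection, we need to know which cell body it belongs to.

Several risks are already handled. Reporter-only controls address leaky expression and antibody background. Fixing at ZT2 limits daily structural variation, and nc82 provides a suitable reference for registration. Two tracers reduce drawing errors, but both would faithfully trace a branch from the wrong neuron.

That possibility is the real concern. DN2s lack CRY, so cry-GAL80 sensibly spares them, but it also spares any other CRY-negative cells in the driver pattern, potentially including some DN1p, DN3 or non-clock neurons. Suppression of CRY-positive cells may also be incomplete. These neurons send fibres through the same crowded dorsal region, where touching processes can merge in a 40× stack, and their cell bodies may be faint or outside our field.

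Suppose DN2s had no anterior loop and no branches near the calyx. Could we still get this picture? We could, because some DN1p neurons loop anteriorly, and DN1a neurons branch around the calyx and posterior lateral horn. The midline crossing is plausible for DN2s, but is not unique to them either. Consistency over twenty brains would not help, since unwanted driver expression is reproducible too. We could then shortlist olfactory partners for another cell type altogether.

I would not yet enter these branches as DN2 projections. I would add one experiment, using sparse stochastic labelling with this driver and a PER co-stain to identify DN2 cell bodies by position, then accepting only branches continuous with an isolated DN2. Until then, we record the map as the driver's expression pattern and hold the partner shortlist. I am confident the present evidence cannot establish ownership, though unsure which branches, if any, are misassigned.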